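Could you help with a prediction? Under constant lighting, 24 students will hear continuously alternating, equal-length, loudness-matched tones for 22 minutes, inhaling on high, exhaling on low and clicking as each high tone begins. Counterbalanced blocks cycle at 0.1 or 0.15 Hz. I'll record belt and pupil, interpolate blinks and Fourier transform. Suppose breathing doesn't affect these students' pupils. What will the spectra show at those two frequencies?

The pupil signal begins with everything driving the iris, including arousal and motor activity. Each cycle contains a high-tone onset that is anticipated, detected and answered with a click. Such events typically dilate the pupil by roughly a tenth of a millimetre, peaking after a second or two. Loudness matching cannot balance this, because only the high tone demands a click. The dilation therefore repeats once per cycle, exactly at the breathing frequency.

The iris smooths rapid changes but follows cycles of 10 or 6.7 seconds well. Blink interpolation removes brief gaps and leaves the slow dilation intact, possibly adding periodic error if blinks cluster after clicks. The Fourier transform then concentrates dozens of repetitions into a narrow peak, while spontaneous fluctuations spread across frequencies. The response would have to be unusually weak to disappear.

Both belt and pupil spectra should therefore peak at 0.1 Hz in the 0.1 Hz blocks and at 0.15 Hz in the 0.15 Hz blocks, probably with harmonics and substantial coherence, even though breathing has no effect on the pupil. Isolating a respiratory contribution requires blocks with identical tones and clicks but unpaced breathing, with the belt confirming that breathing does not follow the tones.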